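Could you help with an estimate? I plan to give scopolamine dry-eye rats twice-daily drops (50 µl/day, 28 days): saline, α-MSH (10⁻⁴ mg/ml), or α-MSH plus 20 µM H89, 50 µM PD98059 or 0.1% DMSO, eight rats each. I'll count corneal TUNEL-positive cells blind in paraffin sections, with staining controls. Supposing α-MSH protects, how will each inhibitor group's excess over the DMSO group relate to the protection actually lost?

Each inhibitor group's excess contains the protection lost plus any death that the inhibitor would cause without α-MSH. The solvent's contribution cancels, provided the inhibitor drops also contain 0.1% DMSO.

Direct toxicity is worth sizing because Erk supports epithelial survival and H89 inhibits several kinases besides PKA. The daily drops contain about 1 nmol of H89 or 2.5 nmol of PD98059. Most spills or drains within minutes, and only a fraction enters the epithelium before diffusing onward or washing out. Reduced tearing and a damaged barrier increase uptake, but exposure still consists of two declining pulses a day, starting at concentrations commonly tolerated for hours in culture. To inflate the estimate by a quarter, an inhibitor would have to add deaths equal to a quarter of those restored by blockade. That is possible, but a smaller contribution is more likely. Brief exposure could instead make blockade incomplete, which would reduce the true loss and the measured excess together.

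Cells that die become TUNEL-positive only for a limited period, then are shed into tears or cleared, and loose surface cells can also be lost during paraffin processing. The count therefore samples recent death rather than accumulating 28 days of injury. These losses should scale the groups similarly unless one develops marked erosion, which would be visible in the sections. Counting per total epithelial nuclei allows for differences in thickness.

Each excess should therefore approximate the protection lost, with any toxicity probably adding a small upward bias. The fraction lost is the inhibitor count minus the DMSO count, divided by the saline count minus the DMSO count. Illustrative counts of 30 for saline, 10 for DMSO and 26 for inhibitor would mean about 80% lost. Counts clearly above saline would suggest additional injury, and inhibitor-only dry eye groups would be needed to measure that contribution directly.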